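A maize breeder naturally assumes that testing every line at one temperature is fair. Yet kernels that resist aflatoxin contamination there can lose their advantage in hotter conditions, probably because heat weakens their defences. More flasks at the original temperature would never reveal this. Any shared setting can favour one contender, and replication preserves the favour.

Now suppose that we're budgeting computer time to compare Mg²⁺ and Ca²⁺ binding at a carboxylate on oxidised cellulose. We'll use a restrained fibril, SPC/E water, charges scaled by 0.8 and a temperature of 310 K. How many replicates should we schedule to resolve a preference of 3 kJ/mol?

Our ions are the maize lines, and 0.8 is the incubator setting. On acetate it treats magnesium acceptably but underbinds calcium, probably because bound calcium keeps more charge. That creates a false preference as large as the one we're seeking. We should suspect it on cellulose too, however tight our error bars.

So book the first runs for calibrating each ion against acetate measurements. Start at 0.80 for magnesium and 0.85 for calcium, with partners scaled alike and boxes neutral. Check a sugar acid with known affinities as well, since the values may not transfer. Only then pilot the fibril, and use its scatter to choose enough replicates to distinguish its preference from those baselines.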